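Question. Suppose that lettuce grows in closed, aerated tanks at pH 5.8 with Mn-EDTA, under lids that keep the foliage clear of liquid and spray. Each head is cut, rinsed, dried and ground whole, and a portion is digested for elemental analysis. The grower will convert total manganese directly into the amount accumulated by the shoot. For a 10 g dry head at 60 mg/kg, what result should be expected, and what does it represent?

Model answer. Differences between old and young leaves are the obvious concern, but grinding the entire head averages them in the right proportions.

A total is being attributed to a single process, which inflates the answer if another process contributes. Thus the weight lost on heating coated carbon nanotubes can exaggerate their coating, probably because the tubes burn too. In hydroponics, manganese depletion can likewise be double the uptake or more, since some leaves the solution without appearing in the plants.

That error requires a total that includes the other losses. This one comes from foliage that never touches the solution, so manganese lost elsewhere in the tank cannot enter it. The grower should convert as planned: 0.010 kg × 60 mg/kg gives 0.6 mg of manganese accumulated per shoot.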